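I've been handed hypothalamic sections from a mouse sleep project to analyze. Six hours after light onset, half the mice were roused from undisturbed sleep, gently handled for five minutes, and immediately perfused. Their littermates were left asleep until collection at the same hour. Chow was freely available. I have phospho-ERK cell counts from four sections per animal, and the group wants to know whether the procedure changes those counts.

Could energy balance matter here? With six hours of enforced waking, mice can lose about 5% of their weight or eat much more. Labs differ, so I would check intake and time-matched weight, then add fasted sleepers if weight fell or match food if intake rose.

These groups, though, were treated identically until the last five minutes. That is too brief for a meaningful energy gap, so I need no feeding controls. I'll average the sections within each mouse, compare groups with Welch's t-test, and report the procedure's effect with its confidence interval.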